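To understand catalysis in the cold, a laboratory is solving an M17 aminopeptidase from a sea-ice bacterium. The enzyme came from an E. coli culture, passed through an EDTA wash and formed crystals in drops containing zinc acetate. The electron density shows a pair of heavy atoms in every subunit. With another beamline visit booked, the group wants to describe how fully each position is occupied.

Occupancy can only be interpreted once the element is known. Both positions may still contain manganese from E. coli despite EDTA and zinc, a possibility whose frequency is unmeasured. Manganese would mimic roughly 80% zinc occupancy and still scatter anomalously near 1 Å.

Let a site have zinc occupancy z and manganese occupancy m. Each contributes to the anomalous peak in proportion to its f″. At 0.98 Å, photons can eject the innermost electrons of both metals, giving

S ∝ 2.5z + 1.3m.

At 1.305 Å, beyond zinc's 1.283 Å edge, they can no longer do so for zinc, giving

L ∝ 0.5z + 2.1m.

Thus L/S runs from 0.2 for pure zinc to about 1.6 for pure manganese, however full the site is.

Measure both wavelengths on one crystal, preserving Friedel differences. Read S and L from model-phased anomalous maps at matching resolution, calibrated against visible sulfurs. The equations assume only two candidates, so check the fluorescence of a back-soaked crystal for manganese (5.90 keV), zinc (8.64 keV) and other metals. Then refine each occupancy using the supported element.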